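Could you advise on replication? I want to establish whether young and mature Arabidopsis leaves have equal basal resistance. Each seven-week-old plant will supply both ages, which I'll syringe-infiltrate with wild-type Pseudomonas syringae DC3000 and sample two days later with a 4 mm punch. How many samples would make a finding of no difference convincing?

Variation between plants is the usual worry, but taking both ages from each plant keeps it from biasing your comparison.

I'm more concerned that your test agent interferes with the function being tested. Giving it to everyone doesn't cancel its effect, because groups can respond unequally. An antibody used to label a secreted protein also traps it, and greatly increases fusion between secretory granules when actin is disrupted, while doing little otherwise.

DC3000 can likewise distort a contrast, here by shrinking it. Mature leaves can lose their extra resistance, probably because the bacterium's coronatine suppresses salicylic acid defenses. More samples would only make a misleading zero more precise.

Spend the effort on a second strain. An existing coronatine-deficient mutant can grow more in young leaves even when wild-type counts are equal, though findings vary between labs and you should verify this. Infiltrate each at OD600 0.0002. Start with eight samples per age and strain, each pooling four discs from separate leaves, in three independent experiments. Test the age × strain interaction, and adjust replication from a pilot of the mutant's age difference.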